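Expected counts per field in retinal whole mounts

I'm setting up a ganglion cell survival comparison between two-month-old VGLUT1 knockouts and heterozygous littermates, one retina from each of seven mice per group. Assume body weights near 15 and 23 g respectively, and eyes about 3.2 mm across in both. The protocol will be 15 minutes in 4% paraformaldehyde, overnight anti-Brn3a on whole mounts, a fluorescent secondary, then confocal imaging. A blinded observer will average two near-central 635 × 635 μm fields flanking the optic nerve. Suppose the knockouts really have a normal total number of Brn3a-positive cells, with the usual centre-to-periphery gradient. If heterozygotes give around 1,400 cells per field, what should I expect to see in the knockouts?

Let's turn the count into a density first. A field 635 µm on a side covers about 0.40 mm², so 1,400 cells means roughly 3,500 per mm², a sensible figure for Brn3a in near-central mouse retina. With total number and gradient held the same, the count depends mainly on the area over which those cells are spread.

The knockouts are about 35% lighter, so we should ask whether they pack their cells into a smaller retina. If the eye scaled with the body, area would go roughly as mass to the two-thirds power, giving 75% of the normal area and about 1,860 cells per field. That would be a substantial false excess. But the eyes are 3.2 mm across in both groups, and that scaling would require a knockout eye of about 2.8 mm. Even an unnoticed difference of 0.1 mm would change density by only about 6%, or 90 cells per field. Body weight therefore gives us no reason to adjust the prediction.

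We should also consider field position, since density falls towards the periphery. In retinas of different sizes, a fixed distance from the optic nerve could sample different parts of that gradient. Here the eyes match and the gradient is normal, so fields placed at the same distance and along the same axis sample equivalent regions. Small placement differences should add scatter without favouring either genotype.

We should expect about 1,400 Brn3a-positive cells per field in the knockouts, or roughly 3,500 per mm², with a knockout-to-heterozygote ratio near one and overlapping values among animals. We would report this as similar near-central ganglion cell density, since multiplying it by the whole retinal area would overestimate the total.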